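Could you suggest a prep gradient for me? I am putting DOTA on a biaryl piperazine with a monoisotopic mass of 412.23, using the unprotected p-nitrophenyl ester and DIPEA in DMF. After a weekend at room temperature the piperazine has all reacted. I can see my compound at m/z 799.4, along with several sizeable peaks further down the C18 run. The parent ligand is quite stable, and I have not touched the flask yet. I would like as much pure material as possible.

Most people would now inject the crude and collect 799.4, which throws away any product still bearing p-nitrophenyl groups on its DOTA. Your later peaks may be exactly that, and no gradient will turn them into what you want. Heat can.

1. Look under those peaks for m/z 920.4, 1041.5 and 1162.5, the protonated conjugate with one, two and three extra groups. Doubly charged ions would fall near 460.7, 521.2 and 581.7. If all are missing, go to step 4.
2. Leave the DIPEA and DMF in place, add no TFA, and stir the flask at 70 °C for 3 hours. Taking the base away would probably retard the cleavage.
3. Rerun a cooled sample. You want those ions to vanish as 799.4 rises. Should they linger, carry on an hour at a time unless the ligand starts to suffer. A little water might help a very dry mixture, but that is untested, so try a small portion.
4. Evaporate the cooled mixture and use a water/acetonitrile gradient with 0.1% TFA on C18. Locate p-nitrophenol at 317 nm, and lyophilise the clean product fractions.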